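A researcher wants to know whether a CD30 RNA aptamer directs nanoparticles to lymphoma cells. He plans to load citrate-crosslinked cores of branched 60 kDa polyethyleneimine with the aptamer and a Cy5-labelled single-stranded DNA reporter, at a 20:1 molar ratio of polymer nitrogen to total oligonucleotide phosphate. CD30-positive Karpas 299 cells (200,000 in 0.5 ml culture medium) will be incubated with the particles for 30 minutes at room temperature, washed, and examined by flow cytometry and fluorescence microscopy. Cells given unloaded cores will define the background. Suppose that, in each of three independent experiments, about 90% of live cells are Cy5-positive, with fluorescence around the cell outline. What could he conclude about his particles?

A 20:1 nitrogen-to-phosphate ratio leaves polyethyleneimine in large excess. Citrate offsets some of its charge, but the particles may well remain positive enough to coat negatively charged cells within 30 minutes. That alone could give 90% positive cells with fluorescent outlines. Unloaded cores cannot reveal such sticking because they carry no Cy5, and repeating the experiment would reproduce it just as faithfully as real targeting.

He can conclude that the reporter associates with Karpas 299 surfaces, but not that the aptamer directs it there. He needs matched Cy5 particles bearing a scrambled aptamer, plus a CD30-negative cell line. Substantially weaker binding in both controls would support CD30 targeting.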